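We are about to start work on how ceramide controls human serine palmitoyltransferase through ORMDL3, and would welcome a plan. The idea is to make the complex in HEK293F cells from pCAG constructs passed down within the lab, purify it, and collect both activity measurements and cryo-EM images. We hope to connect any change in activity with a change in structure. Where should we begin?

Most people would sequence the open reading frame, confirm that the subunits purify together, and start collecting data. That can lead to the false conclusion that the complex is unregulated. In your system, a particular 14-nucleotide cloning leftover upstream of ORMDL3 produces mainly a faster gel band, apparently missing part of the N-terminus. Assembly survives, but the purified enzyme is about twice as active and insensitive to ceramide, and its map shows neither the terminus nor the lipid.

Begin instead with the DNA just before the start codon. If it includes bases from earlier cloning, move the gene through a restriction site that leaves every one behind. Make sure the new junction still encodes asparagine at position 2, since alanine there nearly eliminates inhibition.

Removing the known leftover brings back the full-length band, the regulation and both densities. That holds even though the reason for the shortening is unsettled. Confirm one full-length band and a little over 50 percent inhibition at saturating C6-ceramide, then make your grids from that material.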